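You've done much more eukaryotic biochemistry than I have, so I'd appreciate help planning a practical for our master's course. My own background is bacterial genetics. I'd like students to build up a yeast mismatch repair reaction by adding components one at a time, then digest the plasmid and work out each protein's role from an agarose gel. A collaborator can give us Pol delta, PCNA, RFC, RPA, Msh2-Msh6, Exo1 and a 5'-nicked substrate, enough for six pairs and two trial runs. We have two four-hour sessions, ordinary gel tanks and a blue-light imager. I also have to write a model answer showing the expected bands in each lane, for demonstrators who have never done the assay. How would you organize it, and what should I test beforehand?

I'd use a short build-up series plus omissions, and warn demonstrators that product may appear, vanish and return. Abundant Pol delta can restore the diagnostic site without excision by displacing the nicked strand. Msh2-Msh6 suppresses this through its interaction with PCNA, and Exo1 then allows true repair. Your proteins are sufficient, as repair from a 5' nick needs neither Mlh1-Pms1 nor ligase for this readout.

Give each pair six tubes: DNA alone; Msh2-Msh6 with Exo1 and RPA; a core mix of Pol delta, PCNA, RFC and RPA; core plus Msh2-Msh6; the complete reaction including Exo1; and one omission, with each pair leaving out a different protein. Use your collaborator's buffer and protein concentrations, including ATP, magnesium and dNTPs, with about 100 ng DNA per tube.

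In session one, incubate at 30 °C for about an hour, treat with proteinase K, column purify and freeze. In session two, digest for an hour with the diagnostic and linearizing enzymes, run a 1% gel with SYBR Safe, and pool results.

For the model answer, assume repair restores a restriction site and take sizes from the map. A 3 kb plasmid might give 3 kb unrepaired DNA and products of 1.8 and 1.2 kb. Lane one shows only full-length DNA. Lane two has no products, although gapped DNA may shift or smear. Lane three can show both products, one slowed by its flap. Lane four has little or none. Lane five shows both at the expected sizes, with most DNA often still unrepaired. Omitting Pol delta should abolish product, omitting Exo1 repeats lane four, and omitting Msh2-Msh6 may leave substantial product. The other omissions should reduce it to varying degrees, with RPA the least predictable. The gel shows requirements, so students will need background reading to assign mechanisms.

Use the first trial to check every lane, incubation time, and visibility of the products and flap shift on your imager. The dip in lane four depends on your concentrations, so try a slight molar excess of Msh2-Msh6 over PCNA trimer if product persists. With little Pol delta, lanes three and four may both lack product. If bands are faint, incubate longer or post-stain with SYBR Gold. Include a plasmid with the repaired sequence as a digestion control. Have a demonstrator run the second trial from the handout using single-use premixes, then photograph that gel for the model answer and keep spare samples for pairs whose reactions fail.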